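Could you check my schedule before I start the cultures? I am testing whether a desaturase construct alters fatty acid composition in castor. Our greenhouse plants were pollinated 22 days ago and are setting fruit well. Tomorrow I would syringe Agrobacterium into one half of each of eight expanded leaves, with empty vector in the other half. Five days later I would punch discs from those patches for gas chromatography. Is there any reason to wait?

You can go ahead tomorrow. Fruit age matters when Agrobacterium is injected into castor seeds that must stay on the plant for weeks. Seeds treated at 20–30 days almost all abort, so that work waits until about day 40. You are treating and sampling leaves, which means no seed is wounded and your measurement does not depend on any fruit surviving. Randomize which half of each leaf receives the construct, collect discs on day five, confirm expression, and analyze the fatty acid differences as eight pairs.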